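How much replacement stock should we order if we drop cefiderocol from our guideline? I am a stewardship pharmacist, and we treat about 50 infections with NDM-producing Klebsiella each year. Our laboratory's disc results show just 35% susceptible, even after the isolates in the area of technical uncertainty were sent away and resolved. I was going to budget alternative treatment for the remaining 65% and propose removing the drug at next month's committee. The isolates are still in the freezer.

**Best answer:** Hold off on the order, because both the budget and the proposal rest on a resistance figure that may be far too high. Your laboratory resolved the uncertain zones but apparently accepted all the smaller ones. In Klebsiella with NDM, those can be falsely resistant too, sometimes in the majority of cases. The likely causes are MICs close to the cutoff, variation between disc brands, and agar composition, which matters for a drug taken up through iron transport.

Here is how to get a number you can plan with.

1. Request every isolate whose zone was below the area of technical uncertainty (ATU). Include the ATU isolates unless they were resolved by the method below.
2. Ask for microdilution using iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial version checked for EUCAST warnings. The conditions are 5 × 10⁵ CFU/mL, ambient air, 35 ± 1°C and 18 ± 2 hours.
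3. Have the MIC read at the first well containing a button under 1 mm or merely faint haze, or as the kit directs. Susceptible means ≤2 mg/L, unless your current table differs.
4. Calculate p = (isolates with susceptible zones outside the ATU + other isolates susceptible by MIC) / all isolates tested.
5. Estimate the annual courses needing an alternative because of resistance as 50 × (1 − p).
6. Give the committee p with its testing method. If the MICs are not back, describe 35% as a provisional lower estimate and defer the decision.

Please do not shortcut this with someone else's correction factor. The evidence involves limited materials and strains, and it does not include patient outcomes. Your laboratory can check its own discs by tabulating MIC results above, within and below the ATU, with a reference centre reviewing some mismatches.

Expect some real resistance, so keep an alternative available. Future patients also need an MIC before a small zone rules the drug out.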